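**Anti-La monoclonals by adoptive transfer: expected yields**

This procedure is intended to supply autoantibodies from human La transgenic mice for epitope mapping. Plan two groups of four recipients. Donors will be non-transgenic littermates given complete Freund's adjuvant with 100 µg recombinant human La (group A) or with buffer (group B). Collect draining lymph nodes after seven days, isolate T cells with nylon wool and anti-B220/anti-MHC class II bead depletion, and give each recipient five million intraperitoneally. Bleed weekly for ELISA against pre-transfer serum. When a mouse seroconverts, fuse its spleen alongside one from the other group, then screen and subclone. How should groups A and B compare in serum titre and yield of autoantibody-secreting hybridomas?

The donors lack human La, so their T cells are not tolerant of its human-specific epitopes, whereas the recipients express it as a self antigen. Immunisation also primes donor B cells, which raises the question of whether these could travel with the T cells and supply the hybridomas. Nylon wool followed by depletion on two markers should leave roughly 1% B cells or fewer. That is at most some tens of thousands per mouse, of which only a small fraction will recognise La and fewer still will settle in the spleen. Any plasmablasts escaping depletion are mostly short-lived. Each unirradiated recipient has tens of millions of its own splenic B cells, and B cell tolerance to a sequestered nuclear protein such as La is incomplete. Carryover is therefore an unlikely source of the clones and does not alter the expected comparison.

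Group A should clearly exceed group B on both measures. Its primed T cells provide the help that the recipients' La-reactive B cells normally lack. Expect anti-La IgG to rise above pre-transfer levels over roughly two to four weeks, and expect fusions from seropositive mice to yield La-specific clones, although these will be a minority of all hybridomas.

Group B receives T cells primed against adjuvant components, with only rare, naive La-specific cells. Titres should remain at or near baseline, and the paired fusions should give few or no positives. Plan on group A supplying the mapping panel.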